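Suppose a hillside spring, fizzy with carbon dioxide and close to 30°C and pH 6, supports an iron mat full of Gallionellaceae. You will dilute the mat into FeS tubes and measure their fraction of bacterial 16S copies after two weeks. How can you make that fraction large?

Most people would pour a semisolid overlay, which yields under a tenth. The fraction reflects competition, so consider where cells grow. The semisolid oxide band is poor in oxygen and Fe(II). In liquid, cells settle, but a flat plug's surface is nearly anoxic. This suggests setting FeS to one side of plain agarose, leaving a bare shelf under site-matched liquid. That arrangement gives a large majority at high dilution, probably through oxygen access, though possibly through escape from sulfide. Build it, dilute to 10^-6, and identify your isolates in case you miss the dominant lineage.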